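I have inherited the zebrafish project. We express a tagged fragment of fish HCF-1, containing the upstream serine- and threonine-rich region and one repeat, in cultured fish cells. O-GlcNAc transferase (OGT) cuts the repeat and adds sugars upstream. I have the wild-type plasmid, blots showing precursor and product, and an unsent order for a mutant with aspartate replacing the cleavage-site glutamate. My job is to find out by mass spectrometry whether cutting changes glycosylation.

One enzyme does both jobs here, so anything that holds it at the repeat could deprive the upstream region. In human HCF-1, that glutamate weakens binding to OGT loaded with UDP-GlcNAc. Even aspartate leaves a tighter site that cannot be cut, and upstream glycosylation falls, probably because OGT is trapped. I could mistake that for a need for cleavage, so I will change the order.

First, I will align the fish and human repeats and change the docking threonines corresponding to positions 17, 19, 21 and 22 to alanine, keeping glutamate 10. That is my main uncleavable construct. Deleting the repeat gives me confirmation, and the aspartate mutant stays only as a trapping comparison.

Before ordering, I will check tryptic coverage. If I need extra lysines, they go into every construct, and I must show that they leave cleavage and overall glycosylation unchanged.

Next, I will confirm that the mutants stay uncut and compare OGT binding with UDP-GlcNAc present, since UDP or no cofactor would hide the tighter grip. I also need to see the fish upstream region bind OGT alone. If it relies on the repeat, my design cannot isolate cleavage.

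Then I will run LC-MS/MS on the mutants and on wild-type precursor and product separately. For one shared upstream peptide, I will divide each glycoform's signal by the total for all forms, including the unmodified one.

If the docking mutant, deletion, precursor and product look alike, cutting matters little. A drop in the aspartate mutant alone is an artifact. A shift in both the docking mutant and deletion could mean lost cleavage or lost recruitment.

The human evidence is thin, and trapping in cells is only inferred, so I will judge any difference against my own replicates.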